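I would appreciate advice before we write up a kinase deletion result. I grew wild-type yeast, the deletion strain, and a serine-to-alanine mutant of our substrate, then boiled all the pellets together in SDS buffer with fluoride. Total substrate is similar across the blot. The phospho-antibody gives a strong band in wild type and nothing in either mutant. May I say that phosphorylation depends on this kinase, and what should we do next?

A blank phospho-blot can reflect sample preparation, since heating cells in SDS occasionally abolishes the signal for a site while total protein persists. That possibility deserves a comparison with unheated bead lysis when the hot protocol has never shown the site. Your wild type gives a strong band after identical boiling, so this epitope survives. Keep your extraction and read the result as kinase dependence. The blank alanine mutant supports the antibody's specificity.

First, repeat the experiment with independent cultures harvested at matching densities. Run the strains on one gel, use unsaturated exposures, and divide each phospho-signal by its total substrate signal. Report these as relative values, describing the deletion as below detection.

Next, restore the kinase on a plasmid, alongside an empty vector and a catalytically inactive version. Rescue by the active kinase alone would tie the band to its activity.

Finally, if you want to argue that it acts directly, test purified kinase on purified substrate, because a deletion can also act through an intermediate enzyme.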